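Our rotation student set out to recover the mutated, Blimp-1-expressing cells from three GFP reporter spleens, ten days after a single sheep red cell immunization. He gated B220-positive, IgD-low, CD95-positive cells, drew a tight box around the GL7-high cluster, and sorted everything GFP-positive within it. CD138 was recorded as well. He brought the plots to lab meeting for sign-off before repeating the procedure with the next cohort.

Plots like these arise as germinal center cells raise Blimp-1 and, apparently, lose GL7. The more differentiated cells therefore drift out of his box while still carrying their mutations.

Next time he should view GL7 against GFP and extend collection into the GL7-low and negative region for bright cells only. Dim cells there are predominantly germline and should be discarded, along with conventional B220-intermediate, CD138-positive plasma cells. His existing GL7-positive cells remain useful. Because this pattern is only lightly tested, he should confirm it by sequencing a handful from each region, including the discards.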